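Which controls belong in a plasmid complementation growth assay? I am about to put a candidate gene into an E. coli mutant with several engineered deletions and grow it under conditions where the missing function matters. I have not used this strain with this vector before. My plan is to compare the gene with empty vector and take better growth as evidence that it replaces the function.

Include the plasmid-free host, and use an unrelated-insert or cloning-site-deleted vector as your negative control. An empty vector can promote lysis in a mutant with an unnoticed prophage, and an irrelevant insert can reduce it, giving a false rescue. This happens with pBAD30 in iron-restricted GR536. Not every vector does it, but an unfamiliar pairing deserves checking.

Grow your candidate and the controls side by side in restrictive and replete media without antibiotic. Conclude that the gene complements only if it outperforms both controls specifically in the restrictive medium.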